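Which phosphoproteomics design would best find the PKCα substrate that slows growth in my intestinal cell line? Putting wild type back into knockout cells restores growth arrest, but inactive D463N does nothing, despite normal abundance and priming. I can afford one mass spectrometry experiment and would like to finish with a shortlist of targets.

Most people would compare phosphopeptides between those lines, but the substrate you want may not exist. D463N binds ATP over 1,000-fold more weakly than wild type and can lose non-catalytic functions despite being primed. D463H is just as inactive, yet mimics or exaggerates wild type.

First test both for arrest at matched, endogenous levels, and titrate their ATP binding. If either rescues, consider binding partners instead, although D463H might bypass normal requirements. If both fail and one is normally regulated, substrate hunting is better justified. Findings vary between labs, so check both mutants' PMA-induced turnover yourself.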